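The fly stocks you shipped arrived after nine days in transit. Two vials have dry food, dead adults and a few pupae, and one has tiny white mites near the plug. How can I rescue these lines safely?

Quarantine the whole shipment away from your fly room, and rescue the dry vials first, since their pupae may well be alive. Stand the vials in a tray surrounded by soapy water, use separate brushes, and keep them off the shared CO2 pad.

Add a few drops of water to the dry food and hold the vials at 22 to 25°C and about 60 to 70% humidity. Move any larvae to fresh food, and transfer adults as they emerge onto food with a little yeast. Viable pupae should eclose within about five days at 25°C, but keep the originals for two weeks.

The mites are probably food mites, which you can outrun. Check adults under the microscope, move clean ones to fresh vials with tight plugs, and transfer them every day or two for four or five rounds, keeping only the last vials. If there are no adults, lift off pupae with a wet brush, clean them of mites and eggs, and place them in a fresh vial. Once you have larvae in the new cultures, bag and freeze the infested vials for several days, and wipe the area with 70% ethanol.

Release the lines after two mite-free generations, checking their markers first. If either dry vial yields nothing or only one sex within a week, ask for a replacement and keep any survivors going meanwhile.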